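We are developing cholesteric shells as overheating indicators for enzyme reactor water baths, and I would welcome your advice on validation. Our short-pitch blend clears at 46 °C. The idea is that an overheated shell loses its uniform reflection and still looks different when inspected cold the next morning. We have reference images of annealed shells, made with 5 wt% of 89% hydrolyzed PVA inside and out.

Your readout requires shells to survive the return from isotropic, which is when that PVA can let them rupture within seconds. Build the indicators with 5 wt% of 99+% hydrolyzed PVA in both aqueous phases, dissolved at 90–95 °C beforehand. It also holds tangential anchoring right up to clearing. Anneal below 46 °C, then overheat a counted sample, cool it and recount, because your blend may differ from the few for which this is known. Survivors should show a slowly relaxing fan texture. Check that it remains recognizable overnight, and treat each indicator as single-use.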